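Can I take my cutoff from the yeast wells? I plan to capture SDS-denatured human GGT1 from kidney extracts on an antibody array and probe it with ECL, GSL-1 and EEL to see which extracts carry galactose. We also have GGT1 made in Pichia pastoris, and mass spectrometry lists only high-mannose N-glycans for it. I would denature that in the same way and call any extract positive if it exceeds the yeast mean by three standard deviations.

Only after testing them. On these arrays, all three lectins can bind denatured Pichia GGT1 despite its high-mannose profile. That raises the cutoff and can hide real positives. Results differ between labs, so run your yeast protein, a known positive and buffer in triplicate with each lectin. Use two or three inputs spanning your working range, and confirm equal capture with an antibody probe. Keep the control wherever it stays at background while the positive binds. Wherever it binds, validate a replacement before setting that lectin's cutoff.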